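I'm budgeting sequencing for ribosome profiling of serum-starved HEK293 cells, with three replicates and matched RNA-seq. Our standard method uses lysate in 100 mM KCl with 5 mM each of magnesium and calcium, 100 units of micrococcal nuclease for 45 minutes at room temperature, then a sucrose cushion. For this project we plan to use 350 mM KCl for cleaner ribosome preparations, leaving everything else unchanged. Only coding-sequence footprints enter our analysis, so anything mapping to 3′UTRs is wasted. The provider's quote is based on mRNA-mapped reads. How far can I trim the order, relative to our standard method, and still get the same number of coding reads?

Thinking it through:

Any saving has to come from raising the coding fraction of mRNA-mapped reads. Less ribosomal RNA contamination would not help under this quote, so the question is whether 350 mM KCl preferentially removes 3′UTR fragments.

The argument that it should is that salt strips RNA-binding proteins while elongating ribosomes hold on. That works for washing an already digested sample, but your salt will also be present during digestion, with an enzyme dose and time chosen for 100 mM KCl. Micrococcal nuclease is sensitive to ionic strength, and I would expect it to cut less efficiently at 350 mM. Salt also stabilizes RNA structure, which further hinders an enzyme that prefers single strands.

Incomplete digestion could leave untranslated RNA attached to ribosomes or within complexes large enough to pellet. A cushion collects these without selecting a clean monosome peak, and size selection cannot tell a true footprint from another fragment of the same length. Serum starvation adds to the concern, because reduced translation leaves fewer coding footprints relative to that background. Some protein-protected fragments may indeed disappear, but the net 3′UTR share could stay level or rise, though results on this differ between labs.

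The possible gain is limited anyway. The order scales as the old coding fraction divided by the new one. Purely as an illustration, moving from 85 to 90 percent coding saves under 6 percent, whereas falling to 65 percent requires about 31 percent more reads.

I would not trim the order at all. I think a lower coding fraction is a real risk, although I cannot predict its size. Before committing, split one starved lysate between the two salt conditions, sequence both shallowly, and set the footprint order from that ratio, staying with 100 mM if high salt does worse. The matched RNA-seq budget stays the same.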